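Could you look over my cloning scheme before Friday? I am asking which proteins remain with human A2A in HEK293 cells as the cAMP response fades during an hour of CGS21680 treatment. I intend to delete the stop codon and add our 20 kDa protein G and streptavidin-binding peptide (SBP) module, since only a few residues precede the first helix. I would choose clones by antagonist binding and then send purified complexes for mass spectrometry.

Tagging the tail and checking binding is the customary route, but here it would approve a receptor that signals badly. Expect normal antagonist affinity alongside an agonist EC50 some twenty times too high, most likely because the module hampers Gs coupling.

Put the module in front instead. Neither those few residues nor the missing signal peptide prevents normal cAMP responses with an N-terminal fusion. Assemble promoter, Kozak sequence, start codon, two protein G domains, TEV site, SBP and full-length A2A, retaining its stop codon.

Take about three stable clones and untagged controls with similar antagonist Bmax, as receptor reserve can hide a defect. Measure cAMP over the entire CGS21680 range and divide the tagged EC50 by the untagged value. Continue if the ratio is around one, given the spread among clones, and the maximal responses match.

Then purify dodecyl maltoside extracts by IgG capture, TEV release, streptavidin capture and biotin elution, with an untransfected control. For your hour-long treatment, check surface levels and internalisation separately, because normal cAMP curves guarantee neither.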